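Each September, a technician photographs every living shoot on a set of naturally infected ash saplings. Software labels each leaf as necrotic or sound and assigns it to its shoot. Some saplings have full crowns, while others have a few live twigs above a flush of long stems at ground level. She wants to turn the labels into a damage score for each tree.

Suppose ordinary shoots supply A leaves with necrosis probability p, and vigorous sprouts supply B leaves with probability q. The expected whole-tree score is (Ap + Bq)/(A + B). As the crown dies and leafy sprouts take over, this approaches q. Since q can be less than half of p, a dying tree may score well.

Calculate necrotic leaves over total leaves separately for ordinary shoots and those bearing over 20 leaves, and compare trees on the former, alongside crown dieback. The gap is not firmly established, so verify it by plotting necrosis against leaves per shoot.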